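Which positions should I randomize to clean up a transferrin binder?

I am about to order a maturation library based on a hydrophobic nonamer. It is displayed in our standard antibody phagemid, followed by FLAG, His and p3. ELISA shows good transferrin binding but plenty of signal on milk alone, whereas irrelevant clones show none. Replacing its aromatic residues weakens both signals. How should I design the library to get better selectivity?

Signal on milk can come from pairing a hydrophobic peptide with an antibody vector's lengthy tag region, so you could mutate away useful contacts to fix a display artifact. Irrelevant clones cannot reveal this.

Before ordering, join the unchanged nonamer to p3 through three alanines, without tags or amber codon. Compare dilution curves for both constructs on transferrin and milk, using equal virion numbers and corresponding peptide-free controls. If background drops and binding survives, build your library in that vector. Evidence is sparse, and an inherently sticky peptide will stay sticky.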